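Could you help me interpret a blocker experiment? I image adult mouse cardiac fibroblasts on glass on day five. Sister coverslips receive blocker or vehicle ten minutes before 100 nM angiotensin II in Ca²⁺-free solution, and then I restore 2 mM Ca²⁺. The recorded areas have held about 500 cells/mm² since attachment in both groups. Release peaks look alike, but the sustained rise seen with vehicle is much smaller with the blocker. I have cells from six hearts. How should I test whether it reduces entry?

Most people would first compare the rise after Ca²⁺ restoration between blocker and vehicle, and that is the right approach here.

Weak entry can mislead when these fibroblasts have grown sparsely for several days, because they become myofibroblast-like and can lose the response without any drug. Your cells have been at about 500 cells/mm² throughout, above the rough working target of 300 and equal in both groups. You have no reason to change your plating.

1. For each cell, subtract the signal just before Ca²⁺ restoration from the mean over a fixed window on the plateau.
2. Average the cells within each coverslip, then the coverslips within each heart and treatment.
3. Calculate blocker minus vehicle for each heart. Report the mean difference and its confidence interval, using a paired t-test if the differences are reasonably normal. Your sample size is six.
4. Analyze the release peaks in the same way.

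A consistently lower plateau with preserved release supports the reading that the blocker reduces entry. Naming the channel responsible depends on the compound's selectivity.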